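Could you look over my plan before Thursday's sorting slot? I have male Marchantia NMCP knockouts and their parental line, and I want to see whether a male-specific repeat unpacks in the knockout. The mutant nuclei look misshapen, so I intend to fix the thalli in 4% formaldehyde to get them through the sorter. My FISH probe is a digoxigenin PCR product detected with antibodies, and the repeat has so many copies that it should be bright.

Start both lines at 0.1% formaldehyde instead. In this knockout, even routine fixation can leave a high-copy repeat undetectable while wild type looks fine. Light fixation can recover it, although the mechanism is untested.

For 40 mL of fixative, use 250 µL of 16% stock, and infiltrate under vacuum for half an hour. Since 0.1% is a working value and may not be optimal, fix portions of both lines at 0.3% and 1% too, matching time and temperature.

After hybridization, count what proportion of intact nuclei show any signal, including faint, spread-out patches. Keep the one concentration that detects the repeat well and about equally in both lines without spoiling their DAPI outlines. Should the knockout stay dark, probe spreads fixed in 3:1 ethanol and acetic acid. A positive spread means the target is there and you should fix more lightly.

To address your worry about fragility, compare nuclear size and shape before and after FISH, and check that the parental locus stays tight and peripheral. Then compare volumes between matching fixations, giving detection rates alongside.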